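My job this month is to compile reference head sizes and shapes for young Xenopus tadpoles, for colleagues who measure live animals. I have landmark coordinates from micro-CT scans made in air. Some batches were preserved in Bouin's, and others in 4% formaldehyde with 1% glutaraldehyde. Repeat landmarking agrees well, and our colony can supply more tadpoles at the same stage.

The standard shortcut is to pool everything and allow 10–20% for shrinkage, but that could be wrong in both directions. Soft embryonic mouse heads can lose around a quarter of their linear size in Bouin's and only a few percent in formaldehyde–glutaraldehyde. Experience differs from lab to lab, and the mouse divisor of 0.735 for Bouin's may not suit tadpoles, so I must test our protocols.

I will divide a staged clutch between the fixatives and photograph each animal submerged, in a matching position, while fresh, once fixed and once scanned. For each protocol, the fraction retained is mean final centroid size over mean fresh centroid size. Each archived size gets divided by its own protocol's fraction, with no cube root, before any pooling.

Shape needs its own check, because a head can keep its size yet deform in air. After superimposing landmarks and adjusting for stage, I will compare each animal's Procrustes distance from its fresh shape with the error from repositioning about ten animals. Clearly distorting protocols stay out of the shape reference.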